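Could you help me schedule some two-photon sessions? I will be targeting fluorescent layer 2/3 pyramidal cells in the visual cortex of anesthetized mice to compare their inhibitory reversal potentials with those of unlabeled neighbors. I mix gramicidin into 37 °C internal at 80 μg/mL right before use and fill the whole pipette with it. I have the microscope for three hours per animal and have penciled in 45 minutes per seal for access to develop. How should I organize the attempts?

The biggest gain will come from cutting those 45 minutes to 10. With your solution, cortical patches that are going to work generally open by then, and those left above 100 MΩ are reported never to come good. Seeing the cell should not change how fast pores form. Your draft spends an extra 35 minutes on each dud, so three duds would waste over half your booking.

Pick several targets in advance, so that leaving one is easy. Start a stopwatch at each gigaseal and apply −10 mV steps, noting the peak transient every half minute. Divide 10 by that peak in nA to get series resistance in MΩ. Record as soon as it flattens out under 100. If it is still higher at ten minutes, take a new pipette to the next target, however attractive the cell looks.

This deadline comes from limited experience with blind patching, so graph resistance over time for all your initial seals. Widespread failure calls for a new batch of solution. If good cells only just make it, watch a few stragglers, and allow longer only if they deliver usable data.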